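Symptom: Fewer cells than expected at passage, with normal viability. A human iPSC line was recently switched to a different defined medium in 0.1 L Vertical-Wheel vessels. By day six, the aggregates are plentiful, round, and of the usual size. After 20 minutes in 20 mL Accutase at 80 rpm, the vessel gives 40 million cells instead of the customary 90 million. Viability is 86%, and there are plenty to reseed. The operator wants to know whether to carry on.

Possible cause: The cells grew but were lost during dissociation. After a medium change, a stirred harvest can lose roughly one to two thirds of them. Cells that burst or become caught in released DNA never reach the counter, so viability stays high. Normal aggregate size does not exclude this.

Run an expendable vessel beside one in the previous medium, and treat both as follows.

1. Before settling, suspend all aggregates at 40–60 rpm and withdraw 3 mL. Record the volume left.
2. Pellet the sample and incubate it in 1 mL Accutase at 37°C for 20 minutes. Flick every five minutes and triturate only at the end.
3. Count in triplicate and divide by three to get the pre-harvest density.
4. Harvest normally. The liquid should turn evenly turbid, so note any strings, leftover aggregates, or unusual clarity.
5. Calculate recovery as 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume). This is the deciding measurement.
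6. Compare it with a limit set from replicate harvests in the previous medium.

Interpretation: Low pre-harvest density with normal recovery means poorer growth. Low recovery means harvest loss. Because the tube had the same enzyme time, suspect shear before overdigestion. A shorter digestion alone may not help, and stirring until the clumps vanish may destroy more cells.

Action: Compare slower stirring, gentle dissociation outside the vessel, and several concentrations of Pluronic supplied during culture. The shear explanation and these remedies are unproven, so judge each by recovery and keep the previous medium meanwhile. Adaptation or more feeding might also change the outcome.

Close the issue only when recovery, fold expansion, and morphology hold for at least three vessel-to-vessel passages with the intended harvest. Log cumulative expansion should rise linearly with time.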